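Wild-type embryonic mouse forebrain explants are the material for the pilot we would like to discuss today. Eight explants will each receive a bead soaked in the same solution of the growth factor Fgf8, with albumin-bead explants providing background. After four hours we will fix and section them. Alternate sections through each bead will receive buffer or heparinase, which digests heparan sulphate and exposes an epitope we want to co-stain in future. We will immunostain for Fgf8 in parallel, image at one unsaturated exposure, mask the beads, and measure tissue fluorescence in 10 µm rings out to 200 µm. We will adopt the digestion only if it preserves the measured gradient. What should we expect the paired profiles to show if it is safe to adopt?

Fgf8 binds heparan sulphate as it spreads from the bead, so digesting those chains in living tissue would reshape the gradient. You are digesting after fixation, when transport, uptake and signalling have stopped, and neighbouring sections share the same four hours of history. Fixation may not anchor every molecule, though. Aldehydes crosslink proteins much better than sugars, so Fgf8 held only by heparan sulphate could wash away during digestion. Conversely, removing the chains could expose Fgf8 to the antibody and brighten the signal.

Either effect could be real, but your comparison is well placed to detect both. With parallel staining and one unsaturated exposure, loss would lower the digested curve, unmasking would raise it, and an effect that varied with distance would alter its shape. Simple leaching during incubation would also occur in the buffer sections. Loss and unmasking could conceivably cancel, but they would have to do so at every distance, and even then the measured gradient, which is your criterion, would be preserved.

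The bead itself may still hold Fgf8 and shed some during digestion. Masking removes its own fluorescence from the measurement, and released protein should mostly be diluted and washed off. Any that settled nearby because of the enzyme would appear as a difference in the inner rings and rightly count against adoption. Beads will also differ in delivery, but pairing within each explant cancels that, while alternating sections keeps differences in cutting plane from consistently favouring one treatment. Your albumin explants account for endogenous Fgf8 and tissue background.

If digestion is safe to adopt, you should see paired profiles that overlap in both absolute brightness and shape, highest beside the bead and falling towards background over the same distance. Across the eight explants, the paired differences should scatter closely around zero, with no trend from the inner rings to the outer ones. I am fairly confident the pilot will answer your question as it stands.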